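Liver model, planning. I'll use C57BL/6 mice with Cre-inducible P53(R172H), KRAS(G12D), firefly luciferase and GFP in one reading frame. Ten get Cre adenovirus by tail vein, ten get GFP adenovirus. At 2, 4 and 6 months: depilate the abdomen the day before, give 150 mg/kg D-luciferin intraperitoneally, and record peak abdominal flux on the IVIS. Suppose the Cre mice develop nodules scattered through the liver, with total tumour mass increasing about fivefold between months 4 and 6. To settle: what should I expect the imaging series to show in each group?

I start with a hepatocyte that has received Cre. Its recombination is permanent, so its daughters keep making luciferase long after the virus has gone. Because the reporter and oncoproteins share a reading frame, a growing clone cannot easily silence one while keeping the others. Recombined cells that never form tumours also glow, adding a baseline that could flatten the early rise.

On imaging day, that cell sees luciferin arrive within minutes of injection, reach a peak at roughly ten to twenty minutes, and then decline. It needs oxygen and ATP, which a perfused nodule in a warm, anaesthetised mouse should supply. Recording the peak absorbs most timing differences. A necrotic core would stay dark, but a fivefold gain in mass means only about a 1.7-fold gain in diameter if nodule number is constant, so I doubt that most of the new tissue would be starved.

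Next I follow a photon outwards. Blood-rich liver absorbs strongly, so a deep nodule can look many times dimmer than a superficial one, and small deep lesions may be missed. To erase the trend, however, average transmission would have to fall fivefold between scans. Scattered nodules should keep a broadly similar spread of depths, making that unlikely. Depilation the day before removes the black fur and leaves too little time for the pigmentation that follows new hair growth.

I therefore expect the Cre mice to show an upper abdominal signal that is weak or modest at two months, clearer at four, and several times higher at six. The last increase should be of the same order as the fivefold gain in mass, perhaps somewhat smaller, with each mouse's trend more reliable than absolute comparisons between mice. The GFP virus controls should remain near background throughout, since their luciferase stays off and GFP emits nothing without excitation.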